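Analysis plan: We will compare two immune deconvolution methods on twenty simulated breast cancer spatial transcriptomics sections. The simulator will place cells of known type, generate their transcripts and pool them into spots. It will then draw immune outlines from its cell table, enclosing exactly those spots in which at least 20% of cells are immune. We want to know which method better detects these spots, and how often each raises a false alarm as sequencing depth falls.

Reference labels. Counting everything outside an outline as negative is unsafe when the outlines are drawn by hand on real breast cancer sections. These can omit whole infiltrates, so that correct detections are recorded as false positives. Here the outlines are computed from the complete list of cells that generates the data. Every outside spot is below 20% immune by construction, and ordinary inside-versus-outside scoring is correct.

The analysis will proceed in seven steps.

1. We will label all enclosed spots positive and all other tissue spots negative.
2. We will prepare each section at full, half and quarter depth by randomly thinning its counts. The labels will be the same at every depth, since the cells do not change.
3. We will run both methods on the same count matrices with the same cell type reference, summing the immune types to obtain one predicted proportion per spot.
4. We will call a spot immune-rich when its predicted proportion is at least 20%, and tabulate true positives (TP), false positives (FP), true negatives (TN) and false negatives (FN).
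5. For each section and depth, we will calculate sensitivity as TP/(TP + FN), precision as TP/(TP + FP) and the false positive rate as FP/(FP + TN).
6. We will vary the calling threshold to obtain the area under the precision-recall curve, our primary measure. The methods will be compared at full depth with a two-sided Wilcoxon signed-rank test, paired by section.
7. We will plot each measure against depth, showing the median and spread across the twenty sections.

Decision rule. Every positive call outside the outlines will count as an error, however confident the prediction. We will rank the methods by median area under the precision-recall curve, and report the paired test and the false positive rates at each depth with that ranking.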